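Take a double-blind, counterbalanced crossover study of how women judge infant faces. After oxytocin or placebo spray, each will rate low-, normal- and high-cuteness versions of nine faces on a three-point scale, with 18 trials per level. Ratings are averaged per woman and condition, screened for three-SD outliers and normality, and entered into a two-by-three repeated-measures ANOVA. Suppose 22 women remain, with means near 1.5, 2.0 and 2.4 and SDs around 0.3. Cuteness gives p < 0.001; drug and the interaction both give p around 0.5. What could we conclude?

We might hesitate to apply ANOVA to a three-point scale, but each value analysed averages 18 ratings, giving a much smoother distribution. The means lie well inside the scale limits, the data were screened, and a balanced design with 22 women tolerates modest non-normality. Any remaining departure is too small to manufacture a 0.9-point cuteness difference, about three SDs, or plausibly turn a clear drug effect into p around 0.5.

We therefore conclude that ratings rose with the cuteness manipulation, and that oxytocin produced no detectable change in either overall ratings or sensitivity to cuteness, although a small effect could escape a sample of this size.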